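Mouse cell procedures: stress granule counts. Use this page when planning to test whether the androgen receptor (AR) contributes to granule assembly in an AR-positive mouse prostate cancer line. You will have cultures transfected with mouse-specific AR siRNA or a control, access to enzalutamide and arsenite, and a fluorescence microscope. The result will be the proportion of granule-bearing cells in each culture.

1. Plan a mild-stress time course. In human LNCaP cells, AR siRNA causes a lag that fades by 75 minutes and is lost above about 100 µM arsenite, so the standard endpoint misses it. Neither that lag nor drug sensitization is established in your mouse line.

2. Start both groups with 10 µM enzalutamide for 24 hours, then 20 µM arsenite, since this pairing works in LNCaP.

3. Include vehicle and each agent separately, to check that controls respond only to the pair. Try less arsenite if it works alone. If nothing works, titrate it with and without enzalutamide before ruling out sensitization.

4. Fix at 30, 60 and 75 minutes to catch a temporary gap, and stain for G3BP1 with YTHDF3.

5. Add high-dose wells to prove that both groups can make granules.

6. Confirm any lag with an independent siRNA and check that major granule protein levels are unchanged, because off-target effects or depleted components could mislead you.

7. Report a closing gap as a delay, since cells that catch up have not lost assembly.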